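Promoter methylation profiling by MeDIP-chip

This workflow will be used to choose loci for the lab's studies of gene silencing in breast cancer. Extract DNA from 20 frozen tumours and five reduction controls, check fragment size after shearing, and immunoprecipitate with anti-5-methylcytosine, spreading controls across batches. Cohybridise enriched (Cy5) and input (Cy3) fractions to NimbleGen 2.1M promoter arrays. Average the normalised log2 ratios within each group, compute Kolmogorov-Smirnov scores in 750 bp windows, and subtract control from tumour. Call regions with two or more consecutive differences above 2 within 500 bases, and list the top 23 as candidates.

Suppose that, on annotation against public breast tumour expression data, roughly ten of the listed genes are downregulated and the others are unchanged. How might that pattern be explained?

One possibility is that the unchanged genes were never differentially methylated. Millions of probes offer many chances for noise, and overlapping windows are not independent confirmations. However, noise would have to account for more than half of the very strongest hits after group averaging, input correction and distribution of controls across batches. A few false calls are plausible, but thirteen are unlikely.

Tissue composition also deserves consideration. Reduction tissue is rich in fat and stroma, whereas tumours are richer in epithelium. A gene normally methylated and silent in epithelium could therefore appear both hypermethylated and downregulated in cancer. This could affect individual candidates, although it is not needed to explain the overall split.

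The main consideration is that methylation can lower expression only if the promoter was active beforehand. Many CpG islands that become methylated in cancer belong to genes already repressed in normal tissue, often by Polycomb. These go from silent and unmethylated to silent and methylated, giving a large array difference with no expression change. Other genes may use an alternative promoter or be methylated in too few tumours to shift the average in a separate cohort.

Roughly ten downregulated genes out of 23 is therefore an unsurprising result from a working screen. Those ten are candidates for methylation-associated silencing, while the remainder most likely carry real methylation with little transcriptional consequence. Priority should go to downregulated genes that are expressed and unmethylated in normal breast epithelium, followed by bisulfite and expression measurements in the same tumours.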